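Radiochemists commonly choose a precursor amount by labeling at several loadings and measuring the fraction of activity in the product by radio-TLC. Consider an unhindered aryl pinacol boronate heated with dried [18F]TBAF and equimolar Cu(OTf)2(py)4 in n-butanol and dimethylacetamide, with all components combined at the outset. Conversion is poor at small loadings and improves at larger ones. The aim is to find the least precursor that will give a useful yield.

Product forms only when fluoride and an aryl group come together on copper. As an illustrative model, write conversion as C = 1 − exp(−an), where n is the precursor amount and a represents efficiency at fixed volume and heating time. Reaching a target C then requires n = −ln(1 − C)/a.

It follows that anything lowering efficiency inflates the apparent precursor requirement. Mixing everything at once can do so, perhaps because copper has no opportunity to bind fluoride ahead of transmetalation. Because conversion saturates, the proportional penalty is greatest at small n, where correcting the order can bring roughly a twofold gain.

Thus, improve a before increasing n. Stir the dried fluoride in 200 µL of n-butanol with 7 µmol of copper complex in 100 µL of dimethylacetamide for five minutes at room temperature. Only then supply 7 µmol of boronate in 300 µL of dimethylacetamide, and hold at 110 °C for 10–15 minutes.

Neither the mechanism nor its generality is settled. Test both orders in replicate on your substrate, then determine the minimum loading with the preliminary stir included.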